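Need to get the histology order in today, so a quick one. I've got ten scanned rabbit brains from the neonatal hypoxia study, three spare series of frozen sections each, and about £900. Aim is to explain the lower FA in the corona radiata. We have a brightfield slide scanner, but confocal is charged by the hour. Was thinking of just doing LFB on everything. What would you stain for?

I'd use the three series for MBP, pan-neurofilament and Iba1, all with DAB so they go through your slide scanner. I'd skip LFB, because neonatal rabbit corona radiata has little compact myelin and both groups could come out almost blank.

MBP picks up early myelination, neurofilament (SMI-312 is a good choice) shows axon loss and gives you fibre dispersion by structure tensor analysis, and Iba1 shows the microglial response. Add a light haematoxylin counterstain to the Iba1 series for cell density. If the kits were younger than about five days, even MBP will be sparse, so swap it for GFAP. If they were several weeks old, LFB becomes a reasonable cheap substitute for MBP.

Check host species before ordering, since the usual Iba1 and GFAP antibodies are raised in rabbit and an anti-rabbit secondary will bind your tissue's own IgG. Choose goat Iba1, mouse neurofilament and mouse or rat MBP, ideally with published use in rabbit, and secondaries adsorbed against rabbit IgG.

Three small vials plus detection reagents could use all of the £900 or more, so borrow ABC and DAB if you can. If you must drop a stain, replace Iba1 with cresyl violet, as axons and myelin bear most directly on FA.

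Titrate on a few sections outside your region, starting around 1:500, then run all ten brains together for each stain with identical DAB timing and a no-primary control. While you wait for delivery, check axial and radial diffusivity. Raised radial points towards myelin or packing, and reduced axial towards axonal injury, while both together could be dispersion.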